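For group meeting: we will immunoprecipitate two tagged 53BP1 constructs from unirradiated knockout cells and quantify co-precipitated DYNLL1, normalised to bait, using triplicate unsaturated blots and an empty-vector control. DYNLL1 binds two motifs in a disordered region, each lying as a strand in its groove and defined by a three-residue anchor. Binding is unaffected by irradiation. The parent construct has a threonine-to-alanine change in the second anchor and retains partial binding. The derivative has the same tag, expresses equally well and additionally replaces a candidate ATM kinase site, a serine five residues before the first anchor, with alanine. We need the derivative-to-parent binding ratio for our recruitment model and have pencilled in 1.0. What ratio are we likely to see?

Your blot measures how much DYNLL1 stays on each bait through the washes, so it will respond to anything that weakens the complex, whether or not phosphorylation is involved. Equal expression, the shared tag and bait normalisation take care of construct abundance, while the empty vector and unsaturated blots cover background and signal compression.

The case for 1.0 is presumably that the serine lies outside the anchor and that ATM has little to do in unirradiated cells. The lack of an irradiation effect does argue against regulation by damage-induced phosphorylation. However, it doesn't test whether the serine itself contributes to binding, and alanine removes its hydroxyl in every condition.

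That makes its position important. The anchor defines the motif, but the strand in DYNLL1's groove is roughly eight residues long, with the anchor near its C-terminal end. A serine five residues upstream therefore sits at or just beside the other end of the bound strand, where it could hydrogen-bond to DYNLL1 or help position the backbone. Disorder in the free protein doesn't make it neutral once bound.

Could the second motif mask a small loss? In wild-type protein it might, because two sites reinforce each other. Your parent already has that motif damaged, so its remaining binding probably leans heavily on the very site you are now altering. Losing only 0.4 kcal/mol would halve the affinity, and washing can magnify a faster off-rate. The serine could prove dispensable, but nothing you have stated establishes that.

I therefore expect a ratio below 1.0, possibly well below, although position alone cannot give a reliable number. Run the immunoprecipitation as designed and put the measured ratio into the model in place of 1.0. If it falls, read that as impaired binding at the first motif, without taking it as evidence of ATM regulation.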